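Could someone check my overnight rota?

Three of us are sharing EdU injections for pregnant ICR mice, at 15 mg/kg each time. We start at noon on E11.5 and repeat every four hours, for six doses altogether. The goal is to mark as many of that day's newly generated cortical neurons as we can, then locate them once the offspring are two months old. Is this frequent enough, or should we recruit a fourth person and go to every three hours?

Best answer: Your mice must reach two months after dosing that starts at E11.5. Six four-hourly doses at that stage usually end in stillborn or abandoned litters, even though starting a day earlier lets more than half the pups grow up. Put survival ahead of catching every S phase. Keep 15 mg/kg, but inject only at noon, 18:00, midnight and 06:00. You can expect viable pups with around fivefold the subplate labeling of one injection. How many survive is not well established, so rear a pilot litter or two first, then measure coverage.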